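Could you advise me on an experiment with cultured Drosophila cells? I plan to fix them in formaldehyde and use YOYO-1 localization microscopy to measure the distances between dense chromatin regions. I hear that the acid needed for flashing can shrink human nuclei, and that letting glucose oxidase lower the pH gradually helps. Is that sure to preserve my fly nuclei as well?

The usual approach is to swap straight into acid, which costs formaldehyde-fixed cultured human nuclei about 40% of their volume in water at pH 3.6 and makes distances read short. Gradual acidification distorts much less, but that is established for HeLa nuclei near pH 3.7 at confocal resolution. For fly cells it is worth trying, with a check.

Label the cells with 10 µM EdU for 12 minutes, fix them, and attach a dye spectrally separate from YOYO-1. After permeabilization, RNase treatment and DNA staining, take 3D confocal stacks in plain PBS. Then seal the sample in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Wait three to five hours, following pH in a duplicate, and image the same nuclei again.

Compare their volumes and nearest-neighbor focus spacing. Expect to detect roughly a tenth fewer foci, which inflates spacing and can conceal contraction. A slight increase therefore doesn't show swelling.

Adopt the enzyme buffer once both measures hold up, and claim preservation only at confocal resolution.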